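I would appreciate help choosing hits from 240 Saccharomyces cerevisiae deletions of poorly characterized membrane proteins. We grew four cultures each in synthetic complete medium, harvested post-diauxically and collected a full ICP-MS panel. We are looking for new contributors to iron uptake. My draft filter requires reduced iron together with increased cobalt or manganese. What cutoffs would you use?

Uptake mutants in replete medium can show raised molybdenum with no significant shift in Fe, Cu, Co, Mn or Zn, so your filter could reject them. That profile is thinly documented, so verify it with fet3Δ and ctr1Δ.

Using biomass- and plate-corrected values, compute Z = (strain − reference median) / robust SD. Accept Mo above 3.5. Also accept Fe or Cu below −3.5, since these sometimes do fall. Treat high Mo first as possible iron deficiency, perhaps secondary to copper shortage. Test rescue with each metal, and check glycerol growth for mitochondrial failure, the chief competing explanation.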